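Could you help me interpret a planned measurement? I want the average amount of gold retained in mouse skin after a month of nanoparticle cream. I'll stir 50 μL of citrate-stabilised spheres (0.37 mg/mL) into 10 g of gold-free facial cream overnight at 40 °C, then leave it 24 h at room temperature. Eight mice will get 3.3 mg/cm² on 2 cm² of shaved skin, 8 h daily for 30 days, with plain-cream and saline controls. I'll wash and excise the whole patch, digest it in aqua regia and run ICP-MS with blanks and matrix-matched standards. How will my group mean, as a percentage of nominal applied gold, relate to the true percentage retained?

You are adding 18.5 μg of gold to about 10 g of cream. Each 6.6 mg application therefore carries roughly 12 ng, and each mouse receives about 365 ng over the month.

Could such a small volume mix unevenly enough to make that nominal dose wrong? To bias the mean, the cream you use would have to be consistently richer or poorer in gold than the batch. Overnight stirring at 40 °C is ample for blending 50 μL into a softened cream, and its viscosity then prevents appreciable settling. Any remaining patchiness averages out over 30 portions per mouse and 240 across the group.

Digesting the whole patch avoids sampling error within the skin, aqua regia dissolves the gold, and your blanks and standards cover background and matrix effects. Even 1% retention would give roughly 0.4 μg/L in a 10 mL digest, comfortably measurable by ICP-MS.

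Your group mean should closely estimate the true percentage retained in the washed skin, within ordinary animal-to-animal and analytical variation.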